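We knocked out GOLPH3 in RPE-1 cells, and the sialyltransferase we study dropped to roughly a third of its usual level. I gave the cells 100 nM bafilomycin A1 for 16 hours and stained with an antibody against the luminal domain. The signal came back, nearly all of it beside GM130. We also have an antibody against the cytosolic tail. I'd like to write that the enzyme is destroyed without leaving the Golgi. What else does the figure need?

Hold that claim for now. Such a long exposure to bafilomycin seems able to block Golgi exit, so you could get these images even if the enzyme normally ends up in lysosomes. Your figure needs lysosomes from cells that never received it.

1. Load parental and knockout cells with dextran-coated magnetite for 24 hours.
2. Chase for another 24 hours, with or without E64d, leupeptin and pepstatin A.
3. Break the cells without detergent, remove nuclei, and collect lysosomes magnetically. Probe for GM130 and calnexin to assess contamination.
4. Blot with your tail antibody, retaining small species and taking long exposures. Digestion can destroy the luminal epitope while leaving a stub. Use enzyme-null cells to define background.
5. Normalize each band to LAMP1, and costain matching coverslips for the enzyme and LAMP1.

Give most weight to the comparison with and without inhibitors. Untreated knockout lysosomes may hold even less enzyme than parental ones because they are digesting it. Extra fragments, or a larger recovery with inhibitors in the knockout, would support lysosomal delivery. Seeing neither would still not prove destruction in the Golgi.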